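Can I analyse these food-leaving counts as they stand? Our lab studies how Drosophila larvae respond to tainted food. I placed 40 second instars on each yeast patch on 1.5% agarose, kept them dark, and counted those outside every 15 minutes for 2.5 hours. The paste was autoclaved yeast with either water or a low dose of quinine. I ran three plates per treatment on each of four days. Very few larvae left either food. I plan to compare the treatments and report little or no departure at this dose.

Yes, go ahead with that comparison.

Larvae staying put on agarose is a reason for concern when live bacteria are supposed to generate the deterrent. Overnight Ecc15 cells, for example, apparently need nutrients from the plate to make their cues, even when surrounded by yeast. In that experiment you would rest the patch on nutrient agar for about 30 minutes before trusting a negative. Your food contains autoclaved yeast and a compound that you added yourself. Nothing has to resume metabolism to produce the stimulus, so agarose is a suitable surface.

You can analyse the counts in the ordinary way.

1. For every plate and time, divide the number of larvae off the food by the number loaded. Apply one rule throughout for animals touching the edge of the patch, and record any that died or went missing.
2. Average the three plates for each treatment within each day. Larvae sharing a plate are not independent, and neither are successive counts of that plate.
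3. Plot both time courses with the individual days visible, so that a brief departure followed by a return would show up.
4. Use your planned endpoint, or the final count if you did not name one. For each day, subtract the water mean from the quinine mean.
5. Calculate the mean and standard deviation of those four differences. The 95% confidence interval is the mean ± 3.18 × SD ÷ √4. Treat it as approximate, because you have few days and fractions close to zero.
6. Report the difference and its interval together with the quinine concentration, larval stage, surface and observation time.

If the upper limit is small, your proposed wording is justified. Keep it specific to leaving this food at this concentration within 2.5 hours, since position counts do not tell you whether larvae tasted the quinine or ate less.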